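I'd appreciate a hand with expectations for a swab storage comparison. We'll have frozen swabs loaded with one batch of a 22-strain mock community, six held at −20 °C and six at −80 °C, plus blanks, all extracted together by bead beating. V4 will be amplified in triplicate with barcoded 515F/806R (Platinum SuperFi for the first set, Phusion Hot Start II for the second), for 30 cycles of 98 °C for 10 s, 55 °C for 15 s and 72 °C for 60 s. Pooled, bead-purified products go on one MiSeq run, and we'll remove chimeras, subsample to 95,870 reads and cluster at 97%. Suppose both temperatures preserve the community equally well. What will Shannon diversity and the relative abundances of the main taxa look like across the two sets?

I notice that the polymerase changes along with storage temperature, so any enzyme-specific bias will not cancel. Would it be large enough to matter? Both are hot-start, highly processive proofreading enzymes, copying the same short region with identical primers and cycling. Even at roughly one error per million bases per doubling, 250 bases over 30 cycles leaves under 1% of molecules with an error. Those are mostly single changes, whereas escaping a 97% cluster takes about eight.

Template preference and chimera formation could differ somewhat. However, 60 seconds is ample extension for either enzyme, and the main biases, from lysis, rRNA copy number and primer mismatches, should be largely shared. Surviving chimeras might alter the count of rare OTUs, but these carry little weight in Shannon diversity. Moving that appreciably would take large shifts in abundant strains, which I don't expect from such similar enzymes.

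I therefore expect nearly the same Shannon diversity and the same main taxa at similar abundances, roughly within a few percentage points. For an even mock, Shannon should be somewhat below ln 22, or about 3.1, with both sets departing similarly from the nominal composition. I wouldn't attribute a small residual difference to temperature without reamplifying both sets with one enzyme.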